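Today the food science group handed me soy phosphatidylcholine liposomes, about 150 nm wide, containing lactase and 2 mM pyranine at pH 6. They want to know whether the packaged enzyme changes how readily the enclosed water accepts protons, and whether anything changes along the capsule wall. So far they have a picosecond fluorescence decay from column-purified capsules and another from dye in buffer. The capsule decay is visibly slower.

Before I attribute anything to lactase, I need capsules with dye and no enzyme. Pyranine enclosed in POPC can run at around 5 ns⁻¹, against 9 ns⁻¹ in solution, with no protein present. Being hydrophilic apparently doesn't keep it away from a large local excess of lipid. Their comparison therefore mixes packaging with any enzyme effect.

I'll match lipid, size, loading, buffer and pH, then put both preparations through the column right before measuring. Unequal amounts of escaped dye could create a false difference, since dye outside makes a sample look faster. With 400 nm excitation and 450 nm detection, I'll fit each initial drop using the instrument response, letting the rate move freely from 5 ns⁻¹. Only the difference between those two preparations bears on lactase.

That starting figure is weakly established, and soy lipid may differ, particularly if anionic impurities repel the dye. Anisotropy and a series of salt and dye concentrations will help me test the presumed association.

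The wall question needs a lipid-anchored derivative. Slowed transfer doesn't make soluble pyranine a reliable reporter there.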